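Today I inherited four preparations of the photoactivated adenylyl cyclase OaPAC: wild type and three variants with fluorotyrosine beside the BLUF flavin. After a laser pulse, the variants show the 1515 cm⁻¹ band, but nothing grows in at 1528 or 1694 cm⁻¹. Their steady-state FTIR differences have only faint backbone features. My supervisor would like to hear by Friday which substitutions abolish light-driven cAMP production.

I should assay all four under continuous blue light before calling any of them inactive. I will couple pyrophosphate release to NADH oxidation at 340 nm, vary ATP and fit v = kcat[E][S]/(KM + [S]). I need both constants and their ratio, since a lower KM can offset slower turnover and leave efficiency close to normal. Quenched reactions, with coupling reagents added after illumination, will check the rates.

My temptation is to let the faint FTIR corroborate the apparent stall at the anionic radical. Yet the two could miss function for unrelated reasons. A yield too small to see per pulse can fill a state lasting seconds when the lamp stays on. Molecules that are already lit-like in darkness drop out of a difference spectrum, so I must also compare absolute dark rates with wild type.

I will take visible spectra with the lamp off and on, too. A red shift of just a few nanometers would point toward activity, without proving it. How often such variants work is unknown, so my entries read "activity not yet measured."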